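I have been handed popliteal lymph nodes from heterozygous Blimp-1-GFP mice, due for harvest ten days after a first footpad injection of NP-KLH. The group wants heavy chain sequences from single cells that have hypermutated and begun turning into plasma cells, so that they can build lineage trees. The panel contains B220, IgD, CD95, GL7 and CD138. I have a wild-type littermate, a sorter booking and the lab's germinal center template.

Our template requires GL7, but cells appear to shed that marker as Blimp-1 rises. I would therefore lose later-stage mutated cells from the trees. Removing the requirement altogether would admit GFP-dim, mostly germline cells, so I need to read both signals together.

I will gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP. The littermate's germinal center cells will set the GFP threshold, and CD138, found mainly on bright cells, will help me divide dim from bright. I will index-sort GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells directly for PCR. GL7-negative dim cells stay out, as do conventional B220-intermediate, CD138-positive plasma cells, which are mostly unmutated this early.

These gates rest on limited evidence from spleen and another antigen, so my nodes need their own check. I will sequence a few cells from every fraction, including those I plan to reject, with follicular cells for background error and GFP-negative germinal center cells as the mutated reference. A fraction stays if most of its cells exceed background.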